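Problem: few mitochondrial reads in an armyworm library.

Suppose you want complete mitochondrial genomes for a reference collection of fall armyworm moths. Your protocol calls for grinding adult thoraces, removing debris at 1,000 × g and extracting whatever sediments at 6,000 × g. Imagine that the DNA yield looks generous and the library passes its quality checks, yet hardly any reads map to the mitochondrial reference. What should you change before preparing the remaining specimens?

Reads like these arise when the extracted fraction holds far more nuclear than mitochondrial DNA, because the sequencer samples whatever is in the tube. In the corn borer Ostrinia nubilalis, the 6,000 × g pellet from cleared thorax homogenate is rich in nuclear DNA, while the liquid above it gives a 13,000 × g pellet with a mitochondrial-to-nuclear ratio hundreds of times higher. Your protocol probably discards the better fraction.

Collect that faster pellet. Armyworm may need different forces, so save every pellet while setting up, and run each spin for 10 minutes at 4 °C.

1. Grind three thoraces in 1 mL of cold buffer containing 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Hold back a little homogenate.
2. Clear the rest at 1,000 × g and divide the supernatant equally.
3. Spin one half at 6,000 × g, move its supernatant to a new tube, and spin that at 13,000 × g.
4. Take the other half directly to 13,000 × g. The middle spin removes some mitochondrial DNA along with nuclear material, and it has not been shown to beat this shorter route.
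5. Extract the pellets and the reserved homogenate, and measure the DNA yields.
6. Run qPCR for a mitochondrial gene and a single-copy nuclear gene. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial), then each pellet's enrichment as 2^(ΔCt of pellet − ΔCt of homogenate).

Choose the route by comparing the two final pellets. If the middle spin improves the ratio and leaves enough DNA for a library, use it for the remaining specimens. If it costs too much mitochondrial DNA, try a lower force for that step first. If it brings no improvement, omit it and sequence the pellet collected directly at 13,000 × g.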